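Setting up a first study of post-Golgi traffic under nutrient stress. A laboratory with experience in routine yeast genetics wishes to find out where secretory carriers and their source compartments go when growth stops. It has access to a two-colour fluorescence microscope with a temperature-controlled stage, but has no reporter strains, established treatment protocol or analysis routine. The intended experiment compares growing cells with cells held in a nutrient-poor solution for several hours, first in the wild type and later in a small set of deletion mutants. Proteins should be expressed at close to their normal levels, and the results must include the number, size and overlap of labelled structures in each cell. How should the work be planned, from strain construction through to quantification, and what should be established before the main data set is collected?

Build and validate a two-colour wild-type strain, then use a pilot to fix the treatment and analysis before making mutants. Starvation can release peripheral Golgi proteins, so start with transmembrane reporters: Drs2-3xmCherry for the late Golgi and the v-SNARE GFP-Snc2 for carriers and their source compartments. Tag both at their own loci, keeping the DRS2 promoter and using the SED5 promoter for roughly native Snc2 levels. Snc1 is not an interchangeable reporter. At low expression in 2% potassium acetate it goes diffuse, whereas Snc2 stays bright on fewer, larger Golgi compartments. With other media or promoters this may differ, so compare both in the pilot. N-terminally tagged Tlg2 is an alternative Golgi marker, as is Kex2 if its spots persist. Remember that these proteins also visit endosomes.

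Sec7-mScarlet-I for the late Golgi and GFP-Sec4 for secretory carriers, both integrated under their own promoters, make a useful second pair, but check that they stay on membranes during starvation. Sec4 must be tagged at its N terminus because its C terminus is prenylated. Confirm integrations by PCR and compare two independent clones with the parent for growth.

Grow cells at 30°C in synthetic complete medium to OD600 0.4 to 0.6. Wash them twice into the same medium lacking glucose, and wash controls into complete medium. Nitrogen-free medium with 2% glucose is better if the interest is growth arrest without abrupt energy loss. Pilot samples at 0, 15, 60, 120 and 240 minutes, checking viability by plating and recovery by refeeding. Keep controls in log phase, and mount every sample on concanavalin A in its own medium, since fresh glucose can reverse changes within minutes.

Use an oil objective of about NA 1.4, pixels of 65 to 100 nm and whole-cell stacks at 0.3 µm spacing, acquiring both colours at each plane. Image fresh fields with fixed, unsaturated settings. Measure channel alignment with beads, bleed-through with single-colour strains and autofluorescence with untagged cells, including starved ones.

Outline cells with Cellpose or YeaZ and detect spots in 3D in Fiji, checking against about thirty hand-scored cells per condition. Score the fraction of cells with spots in each channel first. Report number, apparent size, intensity and the fraction of overlapping objects relative to chance. Individual vesicles are below the resolution limit, so Sec4 spots often represent clusters, and true sizes require electron microscopy.

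Begin the main experiment once cells survive, markers remain interpretable and three pilot days agree. Collect about 100 cells per condition in at least three independent experiments, treating cultures as replicates and including wild type in every mutant session.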